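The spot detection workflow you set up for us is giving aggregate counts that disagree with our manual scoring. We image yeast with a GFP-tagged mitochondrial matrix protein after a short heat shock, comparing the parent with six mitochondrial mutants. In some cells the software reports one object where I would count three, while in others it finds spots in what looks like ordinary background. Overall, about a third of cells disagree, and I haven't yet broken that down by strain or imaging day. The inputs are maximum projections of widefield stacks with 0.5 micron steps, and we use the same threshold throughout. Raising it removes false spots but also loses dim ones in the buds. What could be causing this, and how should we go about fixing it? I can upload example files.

The likeliest cause is the single threshold, which can't handle both bright mothers and dim buds, so the detection step needs changing.

1. Soluble GFP makes tubule crossings look like spots, while thresholding joins neighbouring foci. Use Laplacian of Gaussian detection, such as TrackMate's, starting at a 0.4 to 0.5 micron diameter, and filter by contrast against the surrounding mitochondrion.
2. Projection superimposes foci from different depths. Detect in the original stacks, ideally deconvolved. Steps of 0.5 microns are coarse, so use 0.2 to 0.3 in future.
3. Expression, illumination or morphology may vary between samples. Fragmented mitochondria can mimic aggregates, so check unheated cells of each strain and, if necessary, add a soluble red matrix marker for ratioing.

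First, split your existing disagreements by strain, day and mother versus bud, keeping misses and false spots separate. Strain-dependent errors matter most because they can create a phenotype. Then inspect twenty bad cells slice by slice. Foci separated only in z implicate projection, while those visibly separate in the projection implicate thresholding.

Tune on about 100 blindly scored cells and test on a fresh set, aiming to match the agreement between two people. If clusters remain unresolvable, report the fraction of GFP in foci.

Please upload a few raw stacks, including parent, mutant and unheated cells, with pixel size and your marked counts.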